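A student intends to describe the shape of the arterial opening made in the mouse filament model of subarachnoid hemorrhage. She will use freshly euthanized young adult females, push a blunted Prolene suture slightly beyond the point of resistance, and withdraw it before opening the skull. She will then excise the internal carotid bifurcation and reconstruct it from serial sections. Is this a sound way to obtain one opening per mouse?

Widen the specimen to the whole intracranial carotid, from its canal onward, plus the beginnings of the middle and anterior cerebral arteries. The reasoning runs as follows.

1. The hole lies wherever the filament exits, which resistance doesn't reveal.
2. Sections can show only holes within the excised tissue.
3. If a fraction p of exits lies elsewhere, N bifurcations contain at most N × (1 − p) holes.
4. In such mice, proximal carotid punctures alone can make p one half or more.

Her plan could therefore lose half the openings or more. Although intact recovery isn't assured, she should take the longer specimen and section from its proximal end.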